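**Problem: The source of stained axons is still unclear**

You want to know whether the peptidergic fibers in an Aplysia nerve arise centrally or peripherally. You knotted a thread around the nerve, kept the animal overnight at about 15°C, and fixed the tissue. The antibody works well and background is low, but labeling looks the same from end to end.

**Likely cause:** You fixed too soon. Transport rates suggest a quick buildup that may not happen, whereas disconnected axons take about three days to fade dependably.

**Remedy:** Repeat with a tight ligature and a 72-hour survival, resisting the shortcut of 48. Using the untouched contralateral nerve as your reference, identify the segment that has weakened. Most cell bodies lie on the other side of the knot.

**If it persists:** Draw no conclusion, and extend the wait. This guidance comes from just one peptide in the esophageal nerve.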